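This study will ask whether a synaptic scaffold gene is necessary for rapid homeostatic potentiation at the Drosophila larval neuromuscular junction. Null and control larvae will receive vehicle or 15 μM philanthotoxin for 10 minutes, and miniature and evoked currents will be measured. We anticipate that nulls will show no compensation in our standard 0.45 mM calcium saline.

Any block will be retested at 1.5 mM calcium, with identical magnesium and voltage-clamp procedures. Standard saline alone cannot establish necessity, because a mutant may induce potentiation yet express it only at higher calcium.

Quantal content, defined as mean evoked amplitude over mean miniature amplitude, will be compared between toxin and vehicle within each genotype and concentration. Compensation confined to 1.5 mM will be classified as a calcium-sensitive defect. We will declare the gene required across 0.45–1.5 mM only if nulls fail at both concentrations and controls compensate at both.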